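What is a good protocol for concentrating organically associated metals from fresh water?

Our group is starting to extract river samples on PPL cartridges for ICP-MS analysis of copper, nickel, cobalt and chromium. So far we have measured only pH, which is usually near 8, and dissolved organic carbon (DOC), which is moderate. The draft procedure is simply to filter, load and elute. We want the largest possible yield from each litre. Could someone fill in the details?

Add one step to your draft: acidify to pH 2 before loading. Leaving the water alone seems safer because acid dissociates complexes, but at pH 8 most ligands carry a charge and flow through PPL with their metals. Acid protonates them, and about four times as much carbon stays behind.

The metal yield ratio equals the carbon yield ratio multiplied by the fold change in the extract's metal/carbon ratio. For copper, that is roughly 4 × 0.5 = 2. Expect also about twice the nickel, four times the cobalt and tens of times the chromium.

1. Filter, and set aside portions for DOC and total dissolved metals.
2. Add trace-metal-grade HCl until the measured pH is 2.
3. Condition the PPL with methanol followed by 0.01 M HCl.
4. Load slowly, staying within about 1 mmol carbon per gram of sorbent. A litre at moderate DOC needs 0.5–1 g.
5. Wash with two cartridge volumes of 0.01 M HCl, then dry under nitrogen.
6. Elute with at least 5 mL methanol per gram, and weigh the eluate to find its volume.
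7. Evaporate an aliquot fully, redissolve in 1 M nitric acid with rhodium as internal standard, sonicate for 10–15 minutes and run the ICP-MS.

Those gains rest on few waters, so extract one of yours in replicate at both pH values and compare blank-corrected yields and metal/carbon ratios. Watch the chromium blank especially.

Recovery is extracted metal divided by total dissolved metal loaded, and may be only around a tenth or less for copper and cobalt. UV-digest before measuring totals with chelating resin, or cobalt can read severalfold low.

Call the result metal extractable by PPL at pH 2. Acid may redistribute metals or promote chromium(VI) reduction, so test inorganic spikes if that matters, and add natural-pH extractions for intact complexes. From a salinity of about 17, acid no longer helps copper or nickel.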